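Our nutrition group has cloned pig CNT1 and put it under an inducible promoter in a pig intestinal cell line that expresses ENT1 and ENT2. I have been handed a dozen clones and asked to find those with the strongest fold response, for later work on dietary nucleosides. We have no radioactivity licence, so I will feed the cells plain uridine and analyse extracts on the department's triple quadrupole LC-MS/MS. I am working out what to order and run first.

Ranking by fold response makes the uninduced signal critical. If I simply shut both ENTs with dipyridamole, good clones could look mediocre. In uridine assays read by mass spectrometry, that drug can raise controls proportionally more than induced cells. It may hold in the cells' own uridine, which I would measure too, although this mechanism has not been established.

I will order nitrobenzylthioinosine (NBMPR) as well and settle the buffer on one expressing clone first. Induced and uninduced dishes will get 10 µM uridine for 10 minutes with 50 nM NBMPR, 5 µM dipyridamole or neither. Each treatment needs matching dishes without uridine, since a rise there would suggest retention. After four ice-cold washes I will extract in methanol, taking protein from parallel dishes.

The largest induced/uninduced ratio wins, with blanks left unsubtracted to keep the denominator stable. NBMPR is my starting favourite, but that expectation comes from human cells and may not hold in pig cells. If we later test gemcitabine, which can benefit from dipyridamole, I will compare all three again.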